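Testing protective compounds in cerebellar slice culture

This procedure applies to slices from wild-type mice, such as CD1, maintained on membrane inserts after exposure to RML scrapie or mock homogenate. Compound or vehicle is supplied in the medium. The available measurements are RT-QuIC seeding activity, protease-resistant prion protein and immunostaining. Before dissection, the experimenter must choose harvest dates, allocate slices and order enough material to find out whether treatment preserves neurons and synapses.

1. Make day 168 the primary comparison. Wild-type slices can keep roughly the same pace as infected mice, reaching a prion plateau near week 11 but showing neuronal and synaptic loss only from about week 20. Doubling the six-week endpoint for overexpressing slices can therefore end the experiment two to three months before there is damage to prevent.

2. Harvest on days 28, 56, 84, 112, 140 and 168, assigning most replicates to the last two dates. Early samples track infection, while late ones test protection.

3. Provide for at least 24 weeks. Three 1 mL changes a week use 72 mL of dosed medium per insert, before overage. Good cultures last this long, but poor ones can die midway, so prepare a backup batch.

4. Find the plateau in untreated infected slices. Fit log10 seeding activity to y = M/(1 + exp(−k(t − h))), where t is time, M the maximum, k the rate constant and h the midpoint. The curve reaches 95% of M at h + ln(19)/k. Cross-check against protease-resistant prion protein, because the measures can diverge late. Provisionally allow another nine to ten weeks for degeneration.

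5. Quantify Rbfox3 and Syn1 stained area in confocal projections of the granule layer, averaging three fields per slice. Gfap and Iba1 are unreliable early warnings, possibly because culture itself activates glia.

6. Judge protection only after untreated infected slices have lost signal relative to age-matched mocks. Without that loss, the result is inconclusive. Overlap on days 84–112 is expected, so keep going.

The evidence for these dates is thin, does not include a test of a protective compound, and could miss subtle earlier loss. Shorten the schedule only if your own pilot supports it. For another genotype, strain, region or species, use disease timing in the matching animal as a starting estimate and verify it in slices.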